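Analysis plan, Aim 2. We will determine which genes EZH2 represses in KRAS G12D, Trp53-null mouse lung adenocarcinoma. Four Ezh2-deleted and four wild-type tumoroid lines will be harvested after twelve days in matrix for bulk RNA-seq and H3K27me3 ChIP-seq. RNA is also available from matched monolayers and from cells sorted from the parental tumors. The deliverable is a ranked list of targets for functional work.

Predictions. We expect Hox induction only in monolayers. Null tumoroids should retain H3K27me3 at Hox, Sox and Nkx promoters, while lineage genes that lose it, including Foxp2, should rise. Requiring Hox induction as a quality check would therefore reject valid samples.

Quality control. Deletion will be established by EZH2 and global H3K27me3 immunoblots. Hox counts will be tabulated before filtering, and silent genes will be listed as unexpressed, without fold changes.

Contrasts. The genotype effect will be estimated within each of the three systems, since a pooled estimate could cancel opposing responses. Cell cycle profiles will accompany each contrast.

Target selection. Candidates must have log fold change above 0.5 and FDR below 0.05 in both tumoroids and sorted cells, plus a tumoroid peak that is lost or reduced at least twofold. Those repressed by restored wild-type EZH2, but not by inactive EZH2, will rank highest.

Limitations. Our formats use different media, so differences will not be attributed solely to geometry. Conclusions will cover Ezh2 deletion in this model only.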